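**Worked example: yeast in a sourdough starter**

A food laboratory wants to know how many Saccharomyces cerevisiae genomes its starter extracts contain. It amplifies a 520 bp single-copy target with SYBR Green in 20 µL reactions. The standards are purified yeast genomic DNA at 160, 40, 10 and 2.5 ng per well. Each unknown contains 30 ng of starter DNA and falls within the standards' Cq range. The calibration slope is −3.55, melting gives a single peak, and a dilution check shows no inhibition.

Before using a calibration for a long amplicon, consider how much total DNA each well contains. Wells with only traces, below roughly 0.001 ng/µL as is common for diluted plasmids, can amplify less efficiently than DNA-rich samples and so cause overestimates. That circumstance calls for non-target DNA in the master mix.

In this example, the weakest standard contains 2.5 ng in 20 µL, or 0.125 ng/µL. This already exceeds the 0.05 ng/µL that would be added as a remedy, and the unknowns contain 1.5 ng/µL. No well in the calculation is short of DNA, so the ordinary standard curve is appropriate and no carrier is needed.

Convert each standard's mass to genome copies by dividing by the mass of one haploid genome. Fit Cq = m × log10(copies) + b. The efficiency is 100 × (10^(−1/m) − 1), which is about 91% here. For each unknown, calculate copies as 10^((Cq − b)/m). Finally, multiply by the ratio of total extract volume to volume assayed, and divide by the mass of starter extracted.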